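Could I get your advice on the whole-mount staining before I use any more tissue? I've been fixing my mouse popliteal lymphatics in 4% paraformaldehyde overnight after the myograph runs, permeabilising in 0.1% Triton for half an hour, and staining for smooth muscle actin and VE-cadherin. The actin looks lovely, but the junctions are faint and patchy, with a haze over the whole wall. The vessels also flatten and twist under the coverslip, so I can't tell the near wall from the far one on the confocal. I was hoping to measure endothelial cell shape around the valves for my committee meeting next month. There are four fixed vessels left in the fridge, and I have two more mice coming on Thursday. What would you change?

I'd shorten the fixation first. Overnight paraformaldehyde can mask VE-cadherin and raise autofluorescence, while actin staining tolerates it well. On Thursday, fix the vessels while still cannulated at about 3 cmH₂O, after relaxing them in calcium-free buffer so that the endothelium isn't folded. Use fresh 1 to 2% paraformaldehyde for 15 to 20 minutes at room temperature, then wash and quench in 0.1 M glycine for 15 minutes.

Poor antibody access is the next suspect. Trim off the fat, leave both ends open, and block for one to two hours in 0.3% Triton with 5% serum from the secondary's host. Incubate in primary overnight at 4°C with rocking, starting around 1:100 to 1:200, and in secondary for two hours at room temperature. Wash for a few hours after each, with several changes. Put VE-cadherin in far red, where autofluorescence is lower. If either primary was raised in mouse, anti-mouse secondary could be adding haze by binding tissue IgG, so use a directly conjugated actin antibody and a goat or rat anti-VE-cadherin.

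To stop the flattening, mount with a spacer slightly deeper than the vessel's width, usually 120 to 200 µm, in a non-hardening medium. Lay the vessel straight, holding only its ends. Take stacks at 40x or higher in roughly 0.5 µm steps, and project the near wall alone. Measure cells along the centre of the vessel, where curvature distorts them least, and keep leaflet cells separate.

Use the four stored vessels as tests before Thursday. Try the new staining on two, one with citrate retrieval first (pH 6, about 95°C for 10 minutes). Omit the primaries from the third and leave the fourth unstained. Haze in both controls means autofluorescence, while haze in only the third implicates the secondary.

Fix at least one new vessel without a myograph run, since long experiments and bubbles can damage junctions. If VE-cadherin stays faint even there, CD31 should give you usable cell outlines for the meeting.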